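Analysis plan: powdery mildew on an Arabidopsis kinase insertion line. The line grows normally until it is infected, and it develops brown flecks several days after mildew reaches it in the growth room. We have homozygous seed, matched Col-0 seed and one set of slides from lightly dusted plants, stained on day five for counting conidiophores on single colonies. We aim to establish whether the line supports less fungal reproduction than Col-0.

The primary outcome will be conidiophores per mm² of leaf, seven days after inoculation at about 100 conidia/mm². The existing slides cannot rule out resistance. Mildew needs living tissue, and a light inoculum can delay and weaken necrosis, so colonies scored on day five may not yet have met the response that restricts them.

1. We will inoculate both genotypes together at about three weeks old, confirming deposition on agar-coated coverslips placed among the pots. Uninoculated plants will be checked for spontaneous lesions.
2. On day seven, we will take at least ten leaves per genotype, each from a separate plant. If a pilot shows that flecking starts earlier or later than about day four, harvest will move to three days after onset.
3. We will photograph the leaves, measure their green, yellow and brown fractions, and stain them with trypan blue.
4. We will count mature conidiophores in five random fields of about 0.16 mm² per leaf, including necrotic and empty fields.
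5. Because colonies merge, we will calculate conidiophores/mm² as total count ÷ (number of fields × field area). Each plant will contribute one value, and the inoculation will be repeated independently.
6. A parallel set will receive about 1 conidium/mm², for hyphal length through day four and conidiophores per colony on day five.

Normal early growth with reduced late sporulation will be read as suggesting late-acting resistance. We will accept a negative result only if lesions developed well before harvest.

These settings rest on limited evidence and are starting points. The two assays also differ in dose, day and scoring unit at once. Before attributing a discrepancy to dose, we will score 1, 20 and 100 conidia/mm² per area on days five and seven, comparing genotypes within each condition. None of these outcomes would prove that necrosis causes resistance.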